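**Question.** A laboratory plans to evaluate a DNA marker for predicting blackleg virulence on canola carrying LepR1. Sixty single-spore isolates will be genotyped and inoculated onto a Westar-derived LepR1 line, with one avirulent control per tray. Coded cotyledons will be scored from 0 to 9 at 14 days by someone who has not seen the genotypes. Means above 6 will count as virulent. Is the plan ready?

**Model answer.** Expectations could bias a visual score, but this scorer does not know the genotypes.

The weaker point is that one host stock defines the truth against which everything else is judged. An established stock may support an introduced function poorly, and its shortfall then passes for a property of the thing under study. In some cultured fly cells, for example, clock proteins enter the nucleus slowly, probably because a transport factor is scarce, and the delay can be mistaken for clock timing.

Here the introduced function is resistance, and a shortfall would be recorded as fungal virulence. An accurate marker would appear to miss virulent isolates and might be abandoned.

The plan therefore needs changing. By an unknown mechanism, the Westar-derived background lets some avirulent isolates reach 7 or 8, whereas LepR1 in Topas holds them to 3 or 4. Because only some isolates are affected, the tray control can pass while others are misclassified.

The laboratory should use a homozygous Topas LepR1 line and set its cutoff using several avirulent isolates, expected at about 2–5, and a virulent one, expected above 8. Every isolate should also exceed about 8 on plain Topas by day 14. Any high score obtained only on the Westar-derived line must remain undetermined until retested in Topas.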